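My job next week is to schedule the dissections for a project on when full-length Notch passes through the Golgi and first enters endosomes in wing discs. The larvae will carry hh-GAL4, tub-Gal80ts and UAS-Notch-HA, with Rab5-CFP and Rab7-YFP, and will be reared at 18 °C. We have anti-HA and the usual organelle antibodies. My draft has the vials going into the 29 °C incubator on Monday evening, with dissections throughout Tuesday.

By Tuesday morning, Notch would already be spread along its route, and I would have missed its first passage. Two hours at 29 °C is enough for antibody detection in single, well-separated posterior cells, with the protein still in the endoplasmic reticulum (ER). I don't need clones, and the whole series fits into one day.

On Monday I'll stain unshifted, two-hour and overnight siblings with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100. My stacks must span the full cell height, since the early puncta surround the nucleus. I need blank unshifted discs and ER signal in the pulsed ones before I go on.

For the main run, I'll warm the larvae from 09:00 to 11:00 and then put them back at 18 °C. I expect some Notch in the Golgi after one hour, across the apical membrane after two, and in endosomes too by four. Anti-Golgin84 at 1:100 and the Rab markers will identify the internal compartments.

I'll book the dissecting scope for 11:00, 12:00, 13:00 and 15:00.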